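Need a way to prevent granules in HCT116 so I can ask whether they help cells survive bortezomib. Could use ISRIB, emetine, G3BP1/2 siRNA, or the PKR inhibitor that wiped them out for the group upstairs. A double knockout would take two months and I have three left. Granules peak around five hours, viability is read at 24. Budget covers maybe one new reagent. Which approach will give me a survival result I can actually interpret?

I'd use G3BP1/2 siRNA and spend the money there. It is the only one of your quick options that targets granule assembly without directly changing translational control, which itself strongly affects bortezomib survival. Emetine reduces the load on the proteasome and is toxic over 24 hours. The PKR inhibitor is a poor fit because bortezomib granules depend mainly on HRI, so any effect could be off target. If it is C16, it may still remove them, since in some cells it blocks assembly without lowering phospho-eIF2α. But it can also move nuclear RNA-binding proteins such as HuR and TIA1 into the cytoplasm, which could alter survival by itself.

Reverse transfect with about 10 nM siRNA against each paralog, alongside a matched total of non-targeting control. Replate at equal density at 48 hours and add bortezomib at 72. Blot for both proteins, since either can support assembly. Score granules at five hours and a later point using eIF3 or eIF4G plus TIA1, because G3BP staining will disappear regardless. If many cells still make granules, transfect twice, 48 hours apart.

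Run a bortezomib dose response that includes your granule-inducing dose, in three independent experiments, normalizing each knockdown to its own vehicle control. Measure death by annexin V or dye exclusion, including floating cells, since metabolic assays mix death with slower growth. Check phospho-eIF2α and puromycin incorporation to confirm that the translational response is intact.

G3BP has other functions, so knockdown alone shows that survival depends on G3BP. To strengthen the case for granules, repeat with a second siRNA pair and include a similarly toxic treatment that makes none. If you can borrow constructs, compare rescue by siRNA-resistant G3BP1 with an assembly-defective version lacking the NTF2-like domain. Keep expression near endogenous levels, as excess G3BP1 makes granules by itself.

ISRIB at 200 nM is useful supporting evidence if you can borrow it, but it also restores translation, so it can't stand alone. I wouldn't make the knockout with three months left, though I'd ask now whether another lab can send an HCT116 double knockout and its parental line. That is your best fallback if knockdown hasn't suppressed granules within three weeks.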